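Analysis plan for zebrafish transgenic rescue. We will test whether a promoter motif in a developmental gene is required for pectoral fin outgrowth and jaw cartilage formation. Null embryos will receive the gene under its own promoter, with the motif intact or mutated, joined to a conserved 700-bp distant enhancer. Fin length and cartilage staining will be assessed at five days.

A trimmed enhancer can rescue yet exaggerate dependence on a motif. Since that possibility is untested at this locus, we will add a fragment with several kilobases of native flanks. Both lengths, each with the motif intact or mutated, will be injected in one batch. After verifying rescue by both intact constructs, we will analyse fins and cartilage separately. Where lengths agree, we will accept the short fragment and confirm any requirement by editing the endogenous motif. Where only the short mutated construct fails, we will adopt the long fragment and not report the motif as essential for that process.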